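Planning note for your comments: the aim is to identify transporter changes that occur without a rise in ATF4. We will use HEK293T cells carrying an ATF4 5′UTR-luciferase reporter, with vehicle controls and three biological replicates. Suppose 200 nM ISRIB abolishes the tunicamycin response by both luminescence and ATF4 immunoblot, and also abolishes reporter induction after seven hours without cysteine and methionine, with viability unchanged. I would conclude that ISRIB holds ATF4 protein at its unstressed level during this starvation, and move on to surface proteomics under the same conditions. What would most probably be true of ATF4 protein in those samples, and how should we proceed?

What has the tunicamycin control shown? ISRIB is active at this dose, and reporter and protein agree during ER stress. Unchanged viability makes cell death an unlikely reason for the lost signal. But under starvation, only luminescence was measured.

Can I carry that agreement across? The reporter reads translation through the ATF4 leader. Endogenous protein also depends on how much ATF4 mRNA is made and how fast the protein is destroyed. A leader fusion normally has neither the native promoter nor the degradation signals. With tunicamycin, PERK signalling through eIF2B dominates, so those omissions matter little.

Is sulfur amino acid withdrawal as simple? I doubt it. Cysteine loss drains glutathione, and oxidative stress can raise ATF4 transcription. Methionine loss lowers methyl donor supply and can limit charged initiator tRNA. ISRIB restores none of these. ATF4 is also very short lived, so slower turnover could raise it considerably over seven hours. And ISRIB loses effect when eIF2α phosphorylation is strong.

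Would the reporter not reveal any escape? It might show a large translational one, and its suppression suggests that ISRIB is doing something. But luciferase must itself be made from scarce amino acids. A flat signal could combine continued preferential translation with lower overall synthesis. It would miss the transcription and stability routes altogether.

So I expect ATF4 protein to remain above its unstressed level, though perhaps blunted. I consider that more likely than not, rather than certain. Transporters driven by ATF4 could then be wrongly labelled as independent of it.

Before the proteomics, I would immunoblot endogenous ATF4 in fed and starved cells, with and without ISRIB, at an early time, midway and at seven hours. If it stays at baseline, proceed. If it rises, run the surface comparison in ATF4 knockout cells with their own fed controls, and describe the drug results only as ISRIB insensitive.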